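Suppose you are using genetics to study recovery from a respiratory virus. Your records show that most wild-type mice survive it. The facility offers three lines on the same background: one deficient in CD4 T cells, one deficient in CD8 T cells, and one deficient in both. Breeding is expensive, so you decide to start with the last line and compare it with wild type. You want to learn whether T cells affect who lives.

What would equal survival tell you? Only that losing both subsets has little net effect. T cells protect, cause damage and regulate each other, so half a response can be more dangerous than none. Both singly deficient lines could do worse than the one you chose.

Study all four genotypes side by side, with numbers chosen for the single deficiencies. Starting from two thirds surviving, you need about 25 per line to detect a fall to a fifth, and about triple that for two fifths. Count both subsets in the lung, because lifelong deficiency can alter the remaining cells.

Compare each mutant with wild type by log-rank at 0.05/3, then make corrected comparisons between double and single mutants. Before dismissing T cells, examine daily weights and virus in survivors at three weeks, and require all three confidence intervals to exclude important effects.

Now, this reversal rests on antibody depletion in one immunodeficient model, and other models disagree. Let survival, recovery and clearance across your four lines show whether it holds for you.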